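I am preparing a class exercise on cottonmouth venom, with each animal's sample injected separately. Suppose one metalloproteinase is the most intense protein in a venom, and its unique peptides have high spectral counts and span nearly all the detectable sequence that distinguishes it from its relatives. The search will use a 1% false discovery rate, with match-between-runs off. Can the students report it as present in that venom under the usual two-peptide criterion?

Yes, they can. That criterion gets into trouble when a member of a large family is supported by only weak, scattered peptides. There is a snake venom metalloproteinase that gives exactly that pattern in animals lacking its gene. Faced with such evidence, you would compare coverage and abundance of the same peptides across venoms and regard the faint, patchy cases as probably absent. Coverage also misleads in tandem mass tag batches containing both positives and negatives, where you need intensities relative to known negatives in the batch and an independent check.

Your example has its own injection, and the protein dominates the sample, with abundant unique peptides across almost all of the sequence that can tell it apart. That is what a clear positive looks like. Trace background would not account for it, and there is no pooled sample supplying the identifications.

No additional control is needed for this call. Have the students record the unique peptides, counts and coverage as they normally would, and report the protein as present.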